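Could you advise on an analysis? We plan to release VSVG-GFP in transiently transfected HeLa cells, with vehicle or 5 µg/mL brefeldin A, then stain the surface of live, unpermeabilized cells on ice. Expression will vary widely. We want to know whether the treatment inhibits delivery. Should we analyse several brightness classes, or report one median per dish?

Antibody reaching internal cargo is the usual worry, but your intact, chilled cells keep it outside.

What catches my eye is one summary covering very different workloads. A partly weakened system can keep up with light work, so lightly loaded members dilute the evidence of damage. SEC23A knockdown behaves this way, cutting transport by about 10% in low-to-medium expressers and 30% in bright ones, probably because SEC23B handles modest loads. There, you must keep the bright cells and report each class separately.

That concealment needs a route that still works, however. Brefeldin A at your dose shuts down ER-to-Golgi traffic, so dim cells fail to deliver too.

Use one median per dish. Divide surface signal by total GFP in each healthy, cargo-positive cell, both corrected for background, and compare treatment with vehicle across independent replicates.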